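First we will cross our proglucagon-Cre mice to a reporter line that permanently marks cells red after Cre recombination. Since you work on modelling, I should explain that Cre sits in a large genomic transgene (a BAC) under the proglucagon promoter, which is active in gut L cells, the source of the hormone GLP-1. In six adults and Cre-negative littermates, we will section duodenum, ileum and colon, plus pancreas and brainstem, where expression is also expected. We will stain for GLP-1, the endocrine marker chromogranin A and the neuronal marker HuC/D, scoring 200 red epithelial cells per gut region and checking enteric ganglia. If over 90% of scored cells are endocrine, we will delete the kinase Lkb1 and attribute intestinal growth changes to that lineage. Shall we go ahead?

A permanent reporter marks every cell that ever expressed Cre, plus its descendants, and roughly that population will lose Lkb1. So which of those cells would this survey count? It covers epithelium, enteric neurons, pancreas and brainstem. Is 200 cells per region enough? At 90%, the binomial standard error is about two percentage points per mouse, which is adequate. Could labelled stem cells slip through? They would produce conspicuous red ribbons of mostly non-endocrine cells, so I would expect to catch them.

What about red cells beneath the epithelium? A BAC transgene can be active ectopically or briefly in embryonic precursors, leaving fibroblasts or smooth muscle permanently recombined. Those cells are neither epithelial nor ganglionic, so they never enter the denominator. The score could be 100% endocrine with a labelled stromal population sitting in the same section. Cre-negative littermates would not help, since they only reveal signal that arises without Cre.

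Would a small stromal population matter for this gene? Lkb1 loss in gut mesenchyme is sufficient to cause gastrointestinal polyps, with the mutant stroma driving neighbouring epithelium to proliferate. Stromal cells also persist and can expand, whereas most L cells no longer divide and are replaced within weeks. Rare stromal recombination could therefore produce the very growth change being credited to endocrine cells.

Could the pancreas or brainstem contribute instead? Hormonal or neural effects are possible, but those sites are already expected and examined, so they would be in view when interpreting the phenotype. The stroma would go unrecorded.

I would make the reporter cross, but would not proceed to deletion on the 90% criterion alone. I cannot tell whether this line labels mesenchyme, though I am confident the scoring could miss it. First search the full wall thickness for red non-epithelial cells, co-staining for PDGFRα and smooth muscle actin. If such cells appear, attribute growth to endocrine cells only after reproducing it with a driver that spares the stroma.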